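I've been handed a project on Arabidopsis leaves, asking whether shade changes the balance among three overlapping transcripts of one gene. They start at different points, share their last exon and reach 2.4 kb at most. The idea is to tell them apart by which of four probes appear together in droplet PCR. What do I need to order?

I need SuperScript IV and one gene-specific primer beyond the last probe site, so I can make cDNA first and partition it afterwards. Hexamers or a four-target one-step reaction could make long transcripts register as short ones.

This recipe is established for a transcript family in liver, so leaves are new ground, and labs' findings already disagree. I'll also order a nearly intact synthetic copy of the longest form. If its Poisson-corrected intact fraction matches electrophoresis, I'll start on the plants. Otherwise I'll recheck it, revise the workflow and retest.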